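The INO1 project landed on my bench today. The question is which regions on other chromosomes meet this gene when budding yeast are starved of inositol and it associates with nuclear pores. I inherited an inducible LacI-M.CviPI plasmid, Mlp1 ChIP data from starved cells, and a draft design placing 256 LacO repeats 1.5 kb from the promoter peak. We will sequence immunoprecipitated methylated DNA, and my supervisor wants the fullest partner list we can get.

The usual instinct is to put the array as near the gene as possible, but here that parks the enzyme beside a pore anchor, where it probably can barely travel. I could get excellent local methylation and still recover only a fraction of the distant partners, perhaps under a tenth.

I'll redraw the construct so that the repeats sit about 8 kb from the promoter peak, after checking the starved-cell track for any nearer Mlp1 site in either direction. The extra chromatin should act as a leash, letting marks accumulate over a wider territory.

Then I'll induce weakly for two hours, tuning the dose for the best local signal over an enzyme-only strain. Reads get counted per nucleosome-depleted region. A contact needs a log2 fold change above 0.7 and an adjusted P below 0.05.

A second array at 2–3 kb would help single out the closest partners and show how much placement matters at INO1. That is worth knowing, because 8 kb is a rule of thumb drawn from limited evidence. Each count goes into my report with its anchor distance.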